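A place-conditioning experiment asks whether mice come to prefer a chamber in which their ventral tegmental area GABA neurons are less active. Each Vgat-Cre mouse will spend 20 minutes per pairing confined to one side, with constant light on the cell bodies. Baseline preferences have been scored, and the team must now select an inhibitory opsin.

**Which opsin fits?** Choose eNpHR3.0 at about 10 mW. It can suppress these neurons for half an hour, while eArch3.0 inhibition may fade within a minute.

**Why not choose by current size or pulse response?** Neither establishes lasting inhibition in an awake animal, and fading could produce a falsely absent preference.

**How should you check the choice?** Evidence is limited and labs disagree, so record throughout a pilot pairing. Track 100 × light-on firing / state-matched light-off firing over seconds, then minutes. Values returning toward 100% reveal escape.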